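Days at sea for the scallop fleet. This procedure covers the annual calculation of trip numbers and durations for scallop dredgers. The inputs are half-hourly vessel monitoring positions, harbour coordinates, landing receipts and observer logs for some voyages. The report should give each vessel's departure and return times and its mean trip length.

A vessel can call at port without leaving a position there, even when it must transmit in harbour. In North Pacific pollock fishing, about one trip in eight can lack an in-port record at one end, probably mainly through transmission gaps. The steps below generally reproduce observer durations for that fleet, but need checking for scallopers.

1. Test harbour polygons against observer-timed calls, because landing dates are too coarse. If nearly all calls appear and durations agree within an hour, allowing for dock travel, use the polygons.
2. Otherwise, compare reporting intervals at faulty calls with the rest, since the repair differs. Errors in long silences need gap rules. Errors despite punctual records need corrected zones or, for brief stops, more frequent positions.
3. Give every port and any floating processor a zone. Use 10 nautical miles where vessels approach only to call, and less near grounds or traffic, so that passing boats are not counted.
4. Infer hidden calls from distance to port, speed and time between records, tuned by port. This step matters most, because one missed call merges two trips and can more than double the apparent duration. Keep trips whole across gaps too short for any detour to land a catch.
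5. Fill missing end ports from receipts, checking dates. If the implied speed is impossible, such as over 14 knots for a 12-knot boat, use the port nearest the last record before the gap.
6. Extend trips to the dock, since crossing a zone takes time. Extrapolate linearly in small zones. In large ones, add the mean boundary-to-dock time from gap-free tracks, by port and direction.
7. Review trips under about 12 hours, which appear biased. Also review gaps over four hours, brief stops and processor moves, which can still hide calls. Check durations against the observer logs, then compile the report.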